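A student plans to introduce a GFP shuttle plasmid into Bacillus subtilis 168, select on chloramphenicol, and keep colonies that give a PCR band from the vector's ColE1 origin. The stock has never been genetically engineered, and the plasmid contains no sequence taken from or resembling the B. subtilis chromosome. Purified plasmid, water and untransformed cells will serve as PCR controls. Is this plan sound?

A band appears whenever its template is present, so count the sources:

Target copies = original chromosomal copies + newly integrated copies + free plasmid copies.

In hosts built by plasmid integration, leftover E. coli vector DNA can supply the first term and may, through recombination, create the second. One must then test primers on the host and recover free plasmid.

This unengineered host shares nothing substantial with the vector. Both terms drop out, leaving free plasmid. The plan is sound, so keep the resistant, PCR-positive colonies if the controls behave.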